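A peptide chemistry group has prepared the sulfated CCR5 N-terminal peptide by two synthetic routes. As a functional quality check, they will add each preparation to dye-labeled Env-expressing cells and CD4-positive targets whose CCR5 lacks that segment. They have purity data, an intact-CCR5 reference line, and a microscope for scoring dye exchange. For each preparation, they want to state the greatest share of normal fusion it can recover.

Most people would first mix everything at 37°C. To see why that can undersell a preparation severalfold, suppose peptide occupies a fraction p of Env almost immediately, and only occupied Env engages truncated CCR5, with slow rate constant k. If Env also inactivates at rate d, the share that ever assembles is pk/(pk + d). At 37°C, d probably dominates.

Now suppose cooling prevents fusion and makes d small. Assembly after time t is roughly 1 − exp(−pkt). Without peptide, p is zero, so time before its addition counts for nothing. Excess cooling shrinks k, so the 18°C that suits intact CCR5 is too cold.

Therefore, add each preparation at 200 μM when combining cells, hold for two hours at the warmest nonfusing temperature, about 27°C, and spend two more at 37°C with peptide retained. Arrest the reference near 18°C, matching receptor density. Taking F as fused cells over fused cells plus unfused targets contacting effectors, percent recovery is 100 × [F(truncated with peptide) − F(truncated alone)] / F(intact).

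This model is inferred. Test it against direct mixing and late addition, and lengthen t until recovery levels off.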